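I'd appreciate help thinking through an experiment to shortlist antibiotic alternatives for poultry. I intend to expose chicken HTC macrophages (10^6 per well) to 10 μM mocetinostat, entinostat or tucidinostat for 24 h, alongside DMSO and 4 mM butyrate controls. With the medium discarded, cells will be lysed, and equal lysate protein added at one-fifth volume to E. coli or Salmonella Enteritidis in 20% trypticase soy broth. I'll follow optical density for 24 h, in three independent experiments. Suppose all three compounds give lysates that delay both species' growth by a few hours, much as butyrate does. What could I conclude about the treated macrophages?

My first thought is whether leftover drug could slow the bacteria directly. If residual medium makes up roughly a tenth of the lysate, the further fivefold dilution leaves about 0.2 µM inhibitor or 0.08 mM butyrate. Even substantial accumulation in a microlitre or two of cells would bring the inhibitors only to low micromolar levels. These benzamides would need to be potent antibiotics against Gram-negative bacteria to matter, which is unlikely, and butyrate needs millimolar concentrations.

I also wonder whether treatment changes the lysate's food value, since the broth is dilute. But 20% broth still supplies several grams of nutrients per litre, well above the lysate's contribution, and matching protein corrects for differences in cell yield. A delay of hours fits early killing or inhibition much better than a small nutritional difference.

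I would conclude that the treated macrophages contain more antibacterial activity per unit of protein than DMSO controls, against both species and broadly as with butyrate. That justifies shortlisting all three compounds. Induced host defence peptides are a plausible explanation, although this assay does not identify the active molecules or show that intact macrophages kill better. I would next check peptide expression, cell viability and intracellular killing.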